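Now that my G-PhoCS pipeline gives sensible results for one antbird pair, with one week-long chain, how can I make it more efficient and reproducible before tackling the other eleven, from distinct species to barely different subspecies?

I would wrap the pipeline in Snakemake or Nextflow and run all pairs concurrently, but first repeat your finished pair with two new seeds, since one chain can't establish convergence.

Generate every control file from one template and a sample sheet. Keep these in Git, run G-PhoCS from a container, and record seeds, locus lists, mutation rate and generation time. Script the unit conversions to read the print factors directly from each control file.

For speed, use the multithreaded version and time short runs on 4, 8 and 16 threads. Pilot each pair with 500 to 1,000 random loci and automatic finetuning, then use a few thousand loci and two to four birds per population for production. Run three or four chains side by side, requiring effective sample sizes above 200 and R-hat near 1.01. Allow generous wall time.

Keep filtering identical across pairs, but don't copy the tau prior or chain length blindly. Use broad priors scaled to each pair's rough divergence, and check sensitivity. Try the deepest and shallowest pairs first, as they will expose most problems. Barely different subspecies may never separate split time from migration, so include a model without migration for every pair, and fall back on dadi or moments where you have enough individuals.

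Also flag pairs where any chain exceeds about one migrant per generation in either direction (migration rate × recipient theta / 4). Their estimates can change size and direction between runs, probably because the populations are nearly panmictic. Show each chain separately and report high gene flow of unresolved direction, unless both replicates and simulations support more.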